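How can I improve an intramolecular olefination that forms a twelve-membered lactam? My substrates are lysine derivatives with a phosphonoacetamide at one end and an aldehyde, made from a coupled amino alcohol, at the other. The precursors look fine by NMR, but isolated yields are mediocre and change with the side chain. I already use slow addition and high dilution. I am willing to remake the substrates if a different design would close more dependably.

Your aldehyde has an amide nitrogen on its α-carbon, and that determines where you can modify the chain. Temporarily making an amide tertiary with 2,4-dimethoxybenzyl (Dmb) can greatly improve closure. On that central nitrogen, however, it can leave you with no macrocycle, presumably because hindrance outweighs better folding. Put it on the lysine ε-nitrogen, and yields around 80% are a reasonable hope with alkyl or benzylic side chains.

Begin with Nα-Cbz-lysine, since Boc tends to cyclize less well. Reductively aminate using 1.3 equivalents of 2,4-dimethoxybenzaldehyde with NaBH₃CN and acetic acid in methanol, overnight at 40 °C. Only then introduce the phosphonate, using 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane. Couple and oxidize as before, and keep your slow addition, closing with Zn(OTf)₂, TMEDA and triethylamine in THF at about 5 mM. Both protecting groups come off in 9:1 TFA/thioanisole after four hours at 50 °C.

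Don't scout with N-methyl, whose slight benefit would mislead you. The steric argument is unproven, so for another ring size, try both placements alongside the unsubstituted precursor.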